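A weak oxidative burst in cattle neutrophils is easily blamed on the cow. If the blood spent a working day refrigerated, however, the weakness may have arisen in the tube, because these white cells begin programmed death within hours, even when chilled.

Purified protein can be just as restless. Single and paired molecules, separated on a column, may drift back into a mixture in the refrigerator and stop crystallising. In both cases, a late measurement describes what the sample has become.

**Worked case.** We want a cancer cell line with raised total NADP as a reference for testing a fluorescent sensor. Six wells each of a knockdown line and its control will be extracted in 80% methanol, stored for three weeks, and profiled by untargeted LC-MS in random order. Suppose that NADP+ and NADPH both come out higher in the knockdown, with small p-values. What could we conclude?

The three weeks are this experiment's spell in the refrigerator. Like the cells, the cofactors can perish, and like the protein, they can change form. A knockdown may alter the extract's chemistry, so the groups can suffer unequally in every replicate. This is probably why untargeted profiling can get even the direction of an NADP change wrong. Two agreeing peaks don't exclude it, and a sound sensor might be rejected for contradicting a false reference.

The rise is therefore provisional. Look first at nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions, taking disagreement as a warning. Paired protein can be separated again, but destroyed cofactor is gone, so grow five fresh wells per line. Extract in cold acidified solvent for about three minutes, neutralise, and run targeted LC-MS that day, with a fresh curve and a recovery check for each form. Adopt the line only if the summed amount per unit protein is higher in this assay.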